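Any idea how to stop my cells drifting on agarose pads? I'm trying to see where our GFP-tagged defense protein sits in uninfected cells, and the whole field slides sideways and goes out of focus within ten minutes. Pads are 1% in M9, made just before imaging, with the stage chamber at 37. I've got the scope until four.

Most likely your fresh pads are drying and shrinking while they warm to 37. Sealing them and letting them equilibrate usually fixes both the sliding and the focus.

Make new pads at 1.5 to 2% agarose in M9, cast flat between slides, ideally in a Gene Frame, and let them set for 20 to 30 minutes. Spot about 1 µL of cells and wait until the liquid disappears, since a wet film lets things slide. Add the coverslip and seal all around with the frame, VALAP or vacuum grease, leaving an air pocket beside the pad for oxygen. Give it 15 to 20 minutes on the warm stage, then image near the center, with hardware autofocus if available.

If it still moves, watch a speck stuck to the coverslip. If that drifts too, the problem is the scope or mounting, so clamp the slide and keep the chamber shut while the objective warms. If only the cells move, check the seal.

For localization you only need snapshots, so use your current pads while the new ones set. Focus in phase contrast, take GFP immediately and move to a fresh field. Include untagged cells at the same settings, if you have them, to judge autofluorescence. Any remaining sideways drift in movies can be corrected with StackReg in Fiji after four.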